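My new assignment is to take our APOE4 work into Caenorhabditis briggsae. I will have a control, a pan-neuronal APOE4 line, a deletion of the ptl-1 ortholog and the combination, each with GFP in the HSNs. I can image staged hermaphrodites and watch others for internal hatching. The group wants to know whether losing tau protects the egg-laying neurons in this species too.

Outlining cell bodies would be quickest. But in C. elegans, deleting ptl-1 by itself makes them look bigger and fainter with no rise in bagging, so I could mistake a harmless change for damage. What follows bagging and its partial rescue there is a kinked or hooked axon between soma and vulva. It looks like miswiring but becomes more common during adulthood. I have to check whether that carries over to my species.

My steps will be these:

1. I'll look at L4 and day 1 animals to learn the normal route and see whether odd paths accumulate later.

2. I'll sterilize all four imaging groups in case internal larvae distort the axon. FUdR from mid-to-late L4 works in C. elegans, and I'll confirm that it does here.

3. On adult day 3, I'll image about 80–100 worms per genotype, taking only those exactly on their sides, and have the files coded.

4. Provided my controls share the C. elegans anatomy, I'll pass two segments at a right angle or a single ventral run. I'll flag an additional turn near 90°, an unusual stretch near 45° or an anterior hook, even if the axon is continuous.

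5. I'll compare flagged fractions by chi-squared test, with path length as support.

6. I'll keep another column for blebs, beads and missing processes or cells, which also track bagging in C. elegans. APOE4 and the deletion each dim the reporter there, so any absence needs confirmation without GFP. I'll try differential interference contrast first.

7. I'll count bagging in fertile animals of each genotype.

A bend won't show that a cell has died or that a particular worm would have bagged. I'll use either morphological score to support rescue only if it ranks the four strains, including the deletion alone, the way bagging does.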